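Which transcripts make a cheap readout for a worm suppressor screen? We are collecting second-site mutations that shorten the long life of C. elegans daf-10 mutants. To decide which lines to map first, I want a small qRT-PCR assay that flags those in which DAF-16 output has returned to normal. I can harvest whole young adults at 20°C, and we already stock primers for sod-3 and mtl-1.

Build the assay around DAF-16-repressed genes, starting with dod-24, dod-17, C32H11.4 and ZK6.11, and look for their return toward wild-type levels. Expect them to be roughly two- to fivefold down in the parent. By contrast, sod-3 and mtl-1 are already near wild type in young daf-10 adults, so even unsuppressed lines would look normal.

Keep those two with a daf-2 positive control, and add sodh-1 as a tentative induced marker. Use identical bacterial conditions, several reference genes and at least three biological replicates. Average −ΔΔCt separately for repressed and induced genes.

Validate the panel in your parent strain first, since the evidence rests mainly on one allele at one age. Measure the daf-10 effect in wild-type, daf-16 null and daf-12 null backgrounds, comparing each double with its single null. A marker is DAF-16-dependent only if its change shrinks without daf-16, with a significant interaction in a two-way ANOVA on ΔCt.

Several markers also need DAF-12 for repression. Keep them, but remember that a flagged line could affect either factor until you test it genetically.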